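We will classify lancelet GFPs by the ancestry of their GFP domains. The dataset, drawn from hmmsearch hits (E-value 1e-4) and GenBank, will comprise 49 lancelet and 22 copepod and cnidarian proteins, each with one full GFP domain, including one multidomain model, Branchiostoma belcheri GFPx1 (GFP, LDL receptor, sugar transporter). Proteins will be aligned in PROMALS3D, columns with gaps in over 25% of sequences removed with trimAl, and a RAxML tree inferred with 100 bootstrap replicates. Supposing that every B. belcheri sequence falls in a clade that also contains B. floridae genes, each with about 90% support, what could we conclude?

RAxML sees only the columns that survive trimming. With 71 proteins, a column is removed if 18 or more have a gap there, so the retained alignment will be essentially the shared GFP domain. GFPx1 could be an annotation error joining neighbouring genes, but its receptor and transporter regions will be gaps in about 70 sequences and will be discarded. It will therefore be placed by its complete GFP domain, whether or not the fusion is real.

If every B. belcheri sequence groups with B. floridae genes at about 90% support, we will conclude that each belongs to a well-supported GFP lineage shared by the two species. The simplest interpretation is that these lineages were already present in their common ancestor, and that the sampled B. belcheri proteins include no separate class of their own. Duplications and losses may have occurred within each clade since then, so members need not be one-to-one orthologues. We will classify each protein, including GFPx1, by the clade in which it falls.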